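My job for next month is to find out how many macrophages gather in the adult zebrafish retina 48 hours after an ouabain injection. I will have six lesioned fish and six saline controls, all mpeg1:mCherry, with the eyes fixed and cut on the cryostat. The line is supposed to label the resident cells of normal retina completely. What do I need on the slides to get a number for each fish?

Ordinarily I would just count red cells, but that could shortchange the lesioned fish. At 48 hours this reporter can leave macrophage-like cells unlabelled, for reasons still unknown, while marking every L-plastin⁺ cell in controls. Complete labelling of normal retina is therefore no guarantee.

So I need anti-L-plastin and DAPI on every slide, and I will score each nucleus wrapped in L-plastin without consulting the red channel. That takes in other leukocytes too. My column heading will be "leukocytes", and I will claim macrophages only to the extent that cell morphology or mfap4 staining justifies it.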